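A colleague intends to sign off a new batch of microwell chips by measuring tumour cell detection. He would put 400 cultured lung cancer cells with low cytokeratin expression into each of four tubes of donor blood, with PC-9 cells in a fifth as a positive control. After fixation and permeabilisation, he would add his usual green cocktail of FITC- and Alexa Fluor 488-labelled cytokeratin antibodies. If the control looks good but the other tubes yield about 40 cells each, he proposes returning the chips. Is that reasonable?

Those counts would not justify returning anything. In this spiked-blood chip assay, directly labelled cocktail detects only about a tenth of low-cytokeratin lung cancer cells, with most of the loss occurring at staining. PC-9 is rich in cytokeratin and stains adequately, so it cannot vouch for the other tubes.

He should stain in two layers, which brings detection of such cells up to roughly 50–75%. The first layer is unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes. The second is Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, with CD45-PE at 1:11 and DAPI at 0.5 µg/mL, for 20 minutes. He should work at room temperature, dilute each layer in PBS containing 1% BSA, 0.05% Tween 20 and 1:10 Fc block, and wash three times after each. The CD45 clone should be 5B1, an IgG2a, because a mouse IgG1 would make leukocytes turn green.

Simply adding more conjugate is an unproven alternative. He should judge the batch on nucleated, green, CD45-negative cells counted after the two-layer stain.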